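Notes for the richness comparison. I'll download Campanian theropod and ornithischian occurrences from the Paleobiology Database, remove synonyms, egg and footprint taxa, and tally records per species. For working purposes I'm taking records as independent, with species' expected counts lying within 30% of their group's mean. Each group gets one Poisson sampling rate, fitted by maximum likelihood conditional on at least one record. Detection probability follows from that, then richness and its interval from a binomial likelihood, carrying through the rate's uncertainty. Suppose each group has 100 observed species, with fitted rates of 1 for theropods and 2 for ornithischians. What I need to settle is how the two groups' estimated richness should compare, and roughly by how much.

Taking the fitted rates as expected records per species over the Campanian, detection probability is 1 − exp(−rate). That gives 0.63 for theropods and 0.86 for ornithischians, so 100 observed species imply about 158 and 116 species respectively.

Does one rate per group distort this when species vary by up to 30%? Variation produces more unseen species than a single Poisson predicts, so both estimates will be slightly low. The size depends on the variance of the rates, which is small here. An even spread across that range gives a downward bias of roughly 1–2%. Even with every species at one extreme or the other, it is only about 6% for theropods and 4% for ornithischians. Both shift in the same direction, so the ratio moves by about 2% at most. One rate per group is adequate.

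Ordinary sampling uncertainty is much larger. Carrying through the uncertainty in the rates, rough 95% intervals are 130–190 for theropods and 105–127 for ornithischians, putting the ratio at roughly 1.1–1.7. The theropod interval is wider because more of that total is inferred from unseen species.

The equal observed counts therefore conceal a difference in estimated richness. Theropods should come out about 1.4 times as rich as ornithischians, at roughly 158 species against 116, or some 40 more.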